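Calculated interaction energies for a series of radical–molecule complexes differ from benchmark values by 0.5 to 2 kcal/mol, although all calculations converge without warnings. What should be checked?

Check first that you are calculating the same quantity as the benchmark, then look at basis set error. Use the published geometries, and establish whether the monomers were frozen or relaxed, and whether the reference includes counterpoise correction, basis extrapolation or core correlation. Any mismatch can survive perfect convergence.

The signed errors are the quickest guide. Consistent overbinding suggests basis set superposition error, while underbinding suggests missing diffuse functions or dispersion. Compare results with and without counterpoise in aug-cc-pVTZ, then extrapolate with aug-cc-pVQZ for a few small complexes. If the gap closes, the basis was responsible.

A few isolated outliers point instead to the electronic state. Compare spin populations and spin-squared values in the complex and the free radical, expecting about 0.75 for a doublet, and run a stability analysis. Above roughly 0.8, compare with a restricted open-shell reference. For radicals such as OH or NO, make sure the singly occupied orbital keeps the same orientation in the ghost-basis calculation.

Next consider the method itself. With DFT, overbinding accompanied by spin leaking onto the partner indicates delocalization error, which a range-separated hybrid such as ωB97M-V usually reduces. With DLPNO methods, errors that grow with size suggest truncation, so use TightPNO and (T1), and compare TCutPNO values of 1e-6 and 1e-7. MP2 tends to overbind stacked systems, and HFLD can struggle where charge transfer matters. In HFLD, also try taking the Hartree–Fock term from UHF unless contamination is strong (spin-squared above roughly 0.95), since only the dispersion step needs restricted orbitals and they can cost accuracy for aromatic radical cations with water.

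I'd take the two worst cases and one good one, and change one setting at a time. If the cause remains unclear, reproduce the smallest with the benchmark's exact protocol. Failure to match points to your setup, whereas a match implicates your cheaper method. Errors near 0.5 kcal/mol may simply be its limit, but 2 kcal/mol on a weak neutral complex deserves investigation.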